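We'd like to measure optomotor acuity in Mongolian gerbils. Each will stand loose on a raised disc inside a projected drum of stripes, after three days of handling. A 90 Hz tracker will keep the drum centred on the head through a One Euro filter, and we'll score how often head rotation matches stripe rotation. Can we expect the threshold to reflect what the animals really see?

One thing gives me pause: the equipment answers each movement with a change that the animal can see. Compensation always arrives a little late, so it may be experienced as a new event. If that event prompts another movement, subject and equipment can end up chasing each other.

Your filter smooths least when the head moves fastest, so a quick turn will be followed by a quick expansion of the stripes on one side. In mice, rapid shifts can start a cycle of jerks and further shifts, probably because expansion signals something approaching. That rests on limited observation, and for gerbils it is only my suspicion. If they behave similarly, expect broken spells of following and a threshold that may understate their vision. I couldn't put a number on it.

You can settle this with a few live gerbils. Save both head and drum positions, and see whether abrupt movements come just after shifts and then produce more. Compare your filter with purposely slow recentering, using a plain average of about 60 frames, or 0.7 seconds. Apply it only to the drum's centre, so that rotation and scoring are untouched. If the drum is responsible, the bouts should fade as you lengthen the window. Continue until they are absent, and hold that value throughout the experiment.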